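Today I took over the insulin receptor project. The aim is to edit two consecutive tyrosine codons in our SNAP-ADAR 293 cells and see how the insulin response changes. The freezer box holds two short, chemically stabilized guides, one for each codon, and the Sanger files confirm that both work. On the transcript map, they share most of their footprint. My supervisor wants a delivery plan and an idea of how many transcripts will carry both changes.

Does the shared footprint force me to deliver them on different days? It would matter if a guide sat on the message indefinitely, but a long-lived guide need not be a long-bound one. These apparently edit and move on. I will therefore start by co-transfecting the pair in a single mix at their established doses, with no new design. For the signaling assay, I will repeat the transfection at 48 hours and add insulin near 72 hours, provided the old receptor turns over by then.

Brief binding is an inference from little evidence, so I want a check. Each guide also gets a well where a distant, enzyme-recruiting guide replaces its neighbor at equal dose. I will trap residual guides with complementary DNA before making cDNA and read G/(A+G) at both positions. Losses with either partner mean I should titrate the dose. I will consider staggering only if the neighbor alone causes a loss.

For yields p and q, the doubly edited fraction lies between max(0, p+q−1) and min(p, q). It equals pq under independence, but a firm answer requires sequencing individual amplicons.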